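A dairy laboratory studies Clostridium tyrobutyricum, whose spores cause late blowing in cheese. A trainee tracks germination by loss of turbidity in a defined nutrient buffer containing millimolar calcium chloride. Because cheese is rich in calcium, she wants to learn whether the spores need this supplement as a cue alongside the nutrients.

**What should her negative control contain?** It should contain untreated buffer and nutrients with the supplement omitted, preserving trace calcium.

**Why not remove every trace?** C. difficile seems to need low-micromolar calcium, probably as a cofactor, far below signaling levels. If this species does too, depletion would make an optional cue seem obligatory.

**How can she check that uncertain possibility?** She should separately titrate 0–50 µM EGTA, then test the lowest blocking dose, equimolar CaCl2, both and neither. Rescue, without stimulation by calcium alone, supports a trace need.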